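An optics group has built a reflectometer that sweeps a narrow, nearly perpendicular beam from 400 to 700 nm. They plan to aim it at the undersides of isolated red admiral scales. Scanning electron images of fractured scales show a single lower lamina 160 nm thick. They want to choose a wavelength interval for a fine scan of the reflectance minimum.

Light returning from the far face travels an extra optical path of 2nd·cosθ, for index n, thickness d and internal angle θ. One reflection reverses phase, so for integer m, minima occur at λ = 2nd·cosθ/m and maxima at λ = 2nd·cosθ/(m + ½). Taking n = 1.56, θ = 0 and m = 1 places the minimum at 499 nm.

The next term is empirical. For unknown reasons, laminae tend to act as though their thickness were d + δ, with δ around 20–25 nm. Substitution moves this minimum by 2nδ, or 62–78 nm, and the corresponding maximum by 2nδ/1.5, or 42–52 nm. Both agree with the working rule of adding 40–80 nm.

Tilt cannot supply δ, since 160 × (1 − cos 5°) is under 1 nm. Deducting metal coating has the wrong sign.

The group should therefore start at 540–580 nm. Because the shift has not appeared uniformly across labs, they should also record full sweeps from scales of several sectioned thicknesses, fit their own δ, and validate it on separate specimens.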